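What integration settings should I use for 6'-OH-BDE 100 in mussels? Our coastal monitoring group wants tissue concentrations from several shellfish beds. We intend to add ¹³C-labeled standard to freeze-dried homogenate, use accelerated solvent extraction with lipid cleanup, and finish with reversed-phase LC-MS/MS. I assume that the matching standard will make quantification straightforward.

Most people would integrate just the expected peak and trust the label, but that can miss signal for this congener. In sediment prepared by your extraction technique, native and label each give another peak slightly earlier, and relative recovery is roughly half even when both are counted. This is known only from one lab's sediment practice, so for mussels, look for the peak without presuming either way.

Inspect the labeled trace in every injection and use it to position the native windows. Where the pair appears, start with (earlier + parent native areas)/(earlier + parent labeled areas). Treat a native signal at the earlier position alone as tentative, because an unrelated isomer can match it.

Since tissue is a different matrix, spike blank homogenate with known native compound and label before extraction. Calculate 100 × found/added twice, using summed areas with summed calibration and parent areas with parent-only calibration. With no earlier peak, the answers will coincide. Process your monitoring samples by whichever calculation lands closer to 100%, and report that recovery with the tissue concentrations.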